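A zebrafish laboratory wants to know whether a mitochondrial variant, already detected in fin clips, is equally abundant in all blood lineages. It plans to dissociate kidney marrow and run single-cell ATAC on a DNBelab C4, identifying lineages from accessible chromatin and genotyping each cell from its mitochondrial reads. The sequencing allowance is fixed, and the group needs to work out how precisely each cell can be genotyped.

The telling detail is the C4 instrument, where fixation strongly affects how much mtDNA reaches the library.

Suppose a cell receives R mapped pairs, of which a fraction f is mitochondrial. If a fraction u is nonduplicate and each pair supplies b usable bases, a mitochondrial genome of length L has depth D = Rfub/L. A variant at frequency p then has a sampling error near √[p(1 − p)/D]. With R fixed, quadrupling f roughly halves that error.

To contribute to f, a molecule must first survive preparation, which calls for fixed whole cells. It must then amplify after encapsulation. Formaldehyde, inherited from 10x practice, creates crosslinks that may obstruct this second stage, and f tends to stay below 0.2. Methanol avoids crosslinking, allows values around 0.5 or higher, and also benefits transcription start site enrichment.

Therefore, fix in 1 mL of precooled absolute methanol for 10 minutes on ice, wash, permeabilize with 0.1% NP-40, wash again and tagment. The mechanism is unconfirmed and fish cells may differ, so measure f, u and b in a trial library, masking nuclear mtDNA copies during alignment.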